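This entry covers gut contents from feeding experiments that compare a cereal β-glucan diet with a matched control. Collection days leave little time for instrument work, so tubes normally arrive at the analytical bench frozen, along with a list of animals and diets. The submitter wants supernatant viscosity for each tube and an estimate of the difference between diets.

Most people would start by thawing gently and reading the supernatant. Used alone, that reading can make a powerful thickener look inactive, probably because β-glucan remains aggregated after freezing.

1. Mix the thawed contents, centrifuge at 12,000 × g for 10 minutes and prepare two supernatant aliquots, so that each sample supplies its own comparison.
2. **Heat one aliquot at 80°C for 10 minutes, because this can expose an otherwise invisible effect.** Cap it against evaporation, and mix and cool it afterward.
3. Process controls identically, since their viscosity can also rise about twofold.
4. Read both aliquots at one temperature and shear rate, as either setting changes the answer.
5. Record both results and calculate heated treatment minus heated control for each basal diet, which removes the background rise. Use logarithms for statistical tests because values spread widely.
6. Label heated values as recoverable thickening capacity, because their agreement with conditions in the gut is unknown. To check recovery, measure a few samples before freezing and divide their later readings by those originals.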